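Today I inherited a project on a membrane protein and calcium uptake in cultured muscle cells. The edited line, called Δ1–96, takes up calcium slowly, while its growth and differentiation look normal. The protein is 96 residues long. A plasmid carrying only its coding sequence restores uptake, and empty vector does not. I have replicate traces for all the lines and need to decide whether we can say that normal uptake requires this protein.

My first thought is to check what remains after the deletion. When a large piece is cut from the middle of a protein, a surviving segment can stop working, and the missing piece gets credit for its neighbor's job. If that were our construct, I would want small deletions across the gap and its flanks, along with fragments tested alone.

But residues 1 to 96 are the entire protein. No neighboring segment survives to be disabled, and our claim concerns the protein as a whole. Rescue by the coding sequence also addresses the ordinary worry that editing damaged something else in the genome.

I can therefore treat this as a standard knockout and rescue. I will extract initial uptake rates in the same way from every trace, compare parental, edited, empty-vector and rescued cells within each experiment, and show the variation among independent repeats. Then I will write that the protein is required for normal calcium uptake in these cells. Which residues do the work, and with what partner, are separate questions that this conclusion does not depend on.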